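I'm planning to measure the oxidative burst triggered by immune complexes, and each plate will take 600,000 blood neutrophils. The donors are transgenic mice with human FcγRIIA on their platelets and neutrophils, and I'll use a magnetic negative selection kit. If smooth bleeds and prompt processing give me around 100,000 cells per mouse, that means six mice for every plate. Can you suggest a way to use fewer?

You may get more from each donor by depleting its platelets before bleeding. In this strain, that can give two to three times as many neutrophils per mL, although the evidence for that figure is thin. Selection may discard platelet-bound neutrophils, or depletion may raise their circulating numbers.

First, count Ly6G-positive cells and their CD41-positive share before and after an ordinary isolation. Poor recovery with few starting aggregates calls for work on the kit and handling.

If aggregates are common and you remain short, run a pilot. No best regimen is established, so begin with about 2 µg/g of intravenous anti-GPIbα, several hours to a day ahead. Verify by CD41 staining that platelets have fallen by more than 90%. The extra procedure carries a bleeding risk, and your transgenics need monitoring for shock or thrombosis.

Process isotype-treated donors alongside, comparing yield per mL, resting activation and the burst itself. Yields may vary more after depletion, so leave some margin. Cut the donors per plate only if yield rises with activation and burst unchanged.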